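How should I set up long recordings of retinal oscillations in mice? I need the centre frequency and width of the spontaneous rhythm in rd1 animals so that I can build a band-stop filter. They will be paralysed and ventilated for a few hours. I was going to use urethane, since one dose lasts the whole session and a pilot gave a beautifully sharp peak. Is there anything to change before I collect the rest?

**Best answer:** A filter built from that pilot would sit too low and be about 4 Hz too narrow. Urethane turns the rd1 rhythm into a tall 7-8 Hz peak roughly 1 Hz wide. With ketamine/xylazine you should see 10-15 Hz and a width near 5 Hz, even in paralysed, ventilated mice. Isolated retina runs at that faster frequency too, and NMDA blockade leaves its rhythm unchanged.

Switch to ketamine at 87.5 mg/kg plus xylazine at 10 mg/kg intraperitoneally, and skip diazepam. You get about an hour, so give 10% ketamine top-ups sooner. Work out their timing in unparalysed animals, paralyse only once surgical anaesthesia and ventilation are established, watch heart rate throughout and supplement at any hint of arousal.

Fit each eye's averaged log spectrum with an aperiodic background plus Gaussians. Use the median centre, and stretch the median width (2.355 standard deviations) to cover the variation in centres. Expect 11-13 Hz with at least 5 Hz of bandwidth. The supporting data are few and none are from awake mice, so make the filter adjustable and check what it leaves behind.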